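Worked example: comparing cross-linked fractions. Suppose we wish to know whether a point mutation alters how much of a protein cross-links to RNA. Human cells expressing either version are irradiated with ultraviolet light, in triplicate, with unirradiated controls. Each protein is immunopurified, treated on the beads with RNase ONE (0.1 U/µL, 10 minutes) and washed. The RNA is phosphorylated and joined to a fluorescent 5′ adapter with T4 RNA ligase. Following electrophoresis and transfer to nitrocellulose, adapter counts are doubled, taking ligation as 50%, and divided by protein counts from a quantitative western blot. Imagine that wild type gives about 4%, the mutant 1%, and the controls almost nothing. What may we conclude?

I am comparing two ratios of adapter to protein, so I need to ask which errors they share. The nearly blank unirradiated controls tell me that the signal depends on cross-linking, rather than on free RNA or adapter sticking to the protein.

My first worry is that RNase might trim some RNA stubs too short for the kinase and ligase to reach. That would lower the counts, and the assumed 50% ligation would not necessarily correct for it. But both proteins receive the same digestion, and RNase ONE cuts with little base preference. To create the whole difference, one substitution would have to make stubs four times less ligatable, say 12.5% against 50%, while leaving cross-linking untouched. With nearly identical proteins shielding the RNA, I think that unlikely. A shared loss cancels in the comparison, although it does affect the absolute percentages.

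I also wonder whether the mutation changes antibody recognition. Unequal recovery is handled by dividing by the protein on the membrane. The western would have to detect the mutant four times more efficiently to explain the result, which is implausible unless the mutation lies in the epitope.

I conclude that, per molecule, the mutant cross-links to RNA about a quarter as much as wild type under these conditions. The 4% and 1% are approximate because they rest on the ligation assumption, and the fourfold ratio is firmer. This fits reduced RNA binding, but does not measure affinity, since changing a contact residue can also alter cross-linking chemistry.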